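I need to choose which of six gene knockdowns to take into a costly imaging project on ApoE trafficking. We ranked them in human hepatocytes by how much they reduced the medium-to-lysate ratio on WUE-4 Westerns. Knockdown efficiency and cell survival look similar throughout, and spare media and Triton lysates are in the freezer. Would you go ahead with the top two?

Verify the ranking first. A knockdown that increases sialylation of secreted ApoE weakens WUE-4 detection and can pass for a trafficking defect.

Thaw both fractions, including the nontargeting controls, and incubate matched aliquots with and without neuraminidase, starting at one hour and 37°C. Blot each pair together, confirming complete band collapse and linear signals. Rank again using only digested medium-to-lysate ratios, and drop candidates whose effect vanishes. Whether your knockdowns alter sialylation is unknown until you compare the pairs. Confirm the finalists by mass spectrometry of unglycosylated ApoE peptides before booking the microscope.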